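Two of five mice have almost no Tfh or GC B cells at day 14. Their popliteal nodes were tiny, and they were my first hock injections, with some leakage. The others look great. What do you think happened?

Those two mice most likely didn't get a full dose. A well-immunized popliteal node should still be enlarged at day 14, so tiny nodes lacking both Tfh and GC B cells fit the leakage. The three good responders show that your immunogen and stain work.

Less likely, the dose drained elsewhere or you collected mostly fat or the wrong side. If you saved serum, check antigen-specific IgG: low titers support underdosing, while normal titers point to drainage or dissection.

For the next round:

- Use a 29 to 31 gauge insulin syringe and 10 to 20 µL, with brief isoflurane if your protocol allows, so the leg stays still.
- Enter shallowly, bevel up, just above the outer ankle, and advance 2 to 3 mm under the skin.
- Inject slowly, watch for a bleb and wait five to ten seconds before withdrawing.
- Record the side and any leakage, and collect the inguinal and iliac nodes separately, since hock injections can drain there too.

Practicing with Evans blue under terminal anesthesia is worthwhile, as the draining nodes turn blue within about 30 minutes.

Report all five mice with the leaks noted, showing the analysis with and without those two. Next time, set a leakage exclusion rule beforehand and add a spare mouse per group.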